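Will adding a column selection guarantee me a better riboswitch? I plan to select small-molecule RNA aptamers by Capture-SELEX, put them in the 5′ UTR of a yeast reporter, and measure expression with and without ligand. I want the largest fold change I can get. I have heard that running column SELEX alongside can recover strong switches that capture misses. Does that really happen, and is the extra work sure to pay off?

Yes, it happens, but no, the payoff is not guaranteed. In at least one doxycycline library screened in yeast, capture gives far more switches, typically about threefold, while a rare switch of roughly sevenfold sits in a late column pool and never becomes abundant under capture. That aptamer hybridises poorly to the capture oligonucleotide, which is probably why it stays rare. Nobody has shown that adding a column beats spending the same RNA and effort on capture.

Keep capture as your main route, and screen any late column pools you already own. Before starting a new column, label two RNAs: a known aptamer with your docking sequence paired inside its own fold, and an RNA that captures well. Load equal amounts onto separate portions of your beads and compare the label retained. Much worse loading of the folded aptamer means your conditions disadvantage such molecules, whether or not your library contains a good one.

The parallel selection goes like this:

1. Run seven capture rounds and ten rounds on immobilised ligand. Start the column with 1.2×10^16 molecules, about 2,000 times the capture input.
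2. In every column round, pre-clear on blank resin, wash with 12 to 18 column volumes, and elute with 500 µM ligand, reduced to 50 µM in round ten.
3. In three later rounds, counter-select before eluting. For doxycycline, use 500 µM kanamycin A.
4. Presort the yeast for expression without ligand. Screen about 100 clones each from column rounds 6, 8 and 10 and capture rounds 5 and 7. Test individual clones even if a pool looks inactive, because an average hides a rare switch.
5. Vary the length and stability of your best hit's closing stem.

If the folded aptamer loads much worse, add the column. If it loads normally, put your extra RNA and screening into capture.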